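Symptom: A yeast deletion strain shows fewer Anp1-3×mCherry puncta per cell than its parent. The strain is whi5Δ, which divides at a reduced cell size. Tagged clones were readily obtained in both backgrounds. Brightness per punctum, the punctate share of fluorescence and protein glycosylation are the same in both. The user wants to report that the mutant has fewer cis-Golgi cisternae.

Puncta appear because recycling concentrates Anp1 in early cisternae. When recycling or glycosylation is impaired, as in normally growing ecm9Δ, Anp1 can be depleted or resist tagging, and a tolerated marker outside mannosylation, such as Yol107w, is preferable. Here, tagging, glycosylation and marker loading are all normal, so keep Anp1 and accept the lower count. Count through whole-cell stacks with identical settings, and confirm that restoring WHI5 reverses the difference. Report cisternae both per cell and per unit volume, since smaller cells may simply contain fewer.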